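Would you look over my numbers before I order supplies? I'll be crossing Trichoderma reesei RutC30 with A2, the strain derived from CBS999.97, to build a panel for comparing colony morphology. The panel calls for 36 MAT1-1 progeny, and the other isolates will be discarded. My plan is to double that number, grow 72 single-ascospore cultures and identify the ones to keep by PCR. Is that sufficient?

Your 72 cultures are sufficient, and you can order for that number.

Doubling the target does fail with these parents when someone needs MAT1-2 strains. Only about a quarter of the recovered progeny have that mating type, so a person budgeting on 1:1 gets about half of what they expected. Your panel uses only MAT1-1, which makes up the other three quarters. For you, the ordinary budget yields a surplus.

You should expect about 72 × 0.75 = 54 suitable strains. The binomial standard deviation is √(72 × 0.75 × 0.25), or a little under four, which puts your target nearly five standard deviations below the expected count. You need no extra sampling margin. You also need no preliminary typing run, since the frequency for this particular pair is already known.

Here is how I would carry it out.

1. Confirm the parental stocks by PCR. RutC30 should type as MAT1-2 and A2 as MAT1-1. Keep their DNA for controls.

2. Pair the parents under your normal crossing conditions and collect the ascospores once they are discharged.

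3. Spread a dilute suspension and transfer well-separated germlings. Take small and slow ones along with the vigorous ones, since choosing by appearance would distort a morphology panel.

4. Replace any transfers that fail, until you have 72 established cultures.

5. Test each for both mating-type alleles, alongside the parental DNA and a water control. Repeat failed reactions, and purify any culture that shows both alleles before counting it.

6. Choose 36 of the confirmed MAT1-1 strains at random and make stocks. Retain a few of the extras until the panel is safely stored.

Keep the plan as you wrote it, and buy plates and reagents for 72 isolates plus controls and repeats.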